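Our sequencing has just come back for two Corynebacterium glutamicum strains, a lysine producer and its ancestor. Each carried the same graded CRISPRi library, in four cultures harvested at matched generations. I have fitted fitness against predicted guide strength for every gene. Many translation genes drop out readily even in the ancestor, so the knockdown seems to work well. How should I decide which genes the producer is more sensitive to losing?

Those translation genes could escape a ranking by area between curves. With both strains near the floor, any added sensitivity shows only under the mildest repression, and a gap spanning a tenth of the range shrinks tenfold when averaged.

Check that your fits are not forced through the origin. Then subtract ancestor from producer at zero predicted strength, for all genes, as well as computing area. Get 95% intervals by paired bootstrap, including cultures, and merge the hits from both scores, labeling each by source and sign. If even the weakest guides saturate in both strains, sample earlier or mark the gene unresolved.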